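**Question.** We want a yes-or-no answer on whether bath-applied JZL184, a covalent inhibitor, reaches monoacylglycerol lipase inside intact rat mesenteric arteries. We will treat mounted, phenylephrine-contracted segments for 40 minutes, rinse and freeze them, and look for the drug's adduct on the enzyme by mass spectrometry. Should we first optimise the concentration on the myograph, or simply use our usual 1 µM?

**Best answer.** People will worry about rinsing the drug away, but a covalent adduct stays attached.

Your dose does resemble a known trap, in which a blocker's side effect gets counted as evidence about its target. Above 300 nM, JZL184 reportedly relaxes these arteries by itself, for unexplained reasons. Anyone measuring enhanced relaxation to the enzyme's substrate, 2-AG, could be fooled, and should use 300 nM for 40 minutes.

The trap only works if the side effect can imitate or hide the evidence, though. Your segments may well relax, but losing tension cannot attach JZL184 to an enzyme or remove it. Finding the adduct would show that the drug got there, whatever the trace did. Skip the optimisation, treat with 1 µM for 40 minutes, then rinse, freeze and analyse as planned.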